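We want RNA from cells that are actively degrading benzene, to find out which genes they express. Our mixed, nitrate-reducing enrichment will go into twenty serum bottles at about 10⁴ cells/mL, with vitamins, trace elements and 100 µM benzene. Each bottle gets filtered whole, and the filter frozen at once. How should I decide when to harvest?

The obvious cues, cell numbers and nitrite, report on an entire community, while you want one process within it. A pooled signal can be strong even when the wanted contribution is nil. Much the same happens when non-infectious virus-like particles are scored by pelleting their protein: a mutant can yield plenty without making particles, probably by shedding it on membrane fragments.

Here, organisms living on other compounds would make a bottle look ready too soon, and you would sequence their transcripts as the benzene response.

Let benzene itself set the harvest. In a heavily diluted enrichment, rapid growth and some 0.5 mM nitrite can precede any benzene loss, with vitamins the likely fuel. The phase you want comes later, as nitrite accumulation slackens. Follow every bottle by gas chromatography against uninoculated controls, sampling more often once nitrite slows. Filter each when its benzene is clearly falling, say with half remaining. Decide bottle by bottle, because identical inocula can start more than a week apart.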